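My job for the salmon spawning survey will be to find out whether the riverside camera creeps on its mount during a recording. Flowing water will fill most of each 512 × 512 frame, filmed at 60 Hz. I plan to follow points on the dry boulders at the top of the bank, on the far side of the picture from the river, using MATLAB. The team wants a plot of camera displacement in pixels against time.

River footage raises the question of whether I need special tracker settings. I remember that Kanade-Lucas-Tomasi tracking, run in the ordinary way on water with no distinct objects, produces big spurious leaps and loses most tracks at a strict forward-backward cutoff. That is when a 129 × 129 window, a single pyramid level and an 8-pixel cutoff earn their place.

Where will my points actually sit, though? Every one will be on a boulder, well away from the river. The tracker matches the neighborhood of each point, so errors it would make on the water cannot enter my drift estimate, however much of the picture is wet.

I therefore need only restrict minimum-eigenvalue feature detection to the boulders and track those features. For each frame, I will subtract each point's starting position and take the median horizontal and vertical shifts across valid points. That gives the plot the team wants. Boulders are distinct, solid objects, so I will use BlockSize [31 31], NumPyramidLevels 3 and MaxBidirectionalError 0.25, as I normally would.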